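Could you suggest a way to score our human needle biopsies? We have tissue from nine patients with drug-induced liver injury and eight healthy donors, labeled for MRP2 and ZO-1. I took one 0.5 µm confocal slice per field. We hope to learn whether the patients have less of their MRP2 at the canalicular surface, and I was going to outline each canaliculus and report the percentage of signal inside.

That percentage is likely to understate any difference. A thin slice can catch microvilli or bare lumen, so even a healthy canaliculus may look empty. Measure MRP2 at the tight junctions and exclude the interior.

Lay lines 8 µm long and 0.3 µm wide squarely across straight, unbranched canaliculi. Judge them by ZO-1 only, accepting two resolved peaks within 15% in height, a dip below 20% of the smaller peak, and level tails. Retain the 20–30 per image with the best symmetry and deepest dips.

Add up MRP2 in 0.5 µm windows centered on both peaks. Divide by the combined signal from the adjoining 0.5 µm outer strips and a deeper 1 µm cytoplasmic window on each side. Lower values indicate internalization. Each person counts as one replicate.

This approach comes from rat liver, and its optical rationale is untested, so validate it in your material. Adjust the usual 0.8–2.5 µm peak spacing to your canaliculi, find the MRP2 plateau with longer lines, and confirm that donors agree and that tissue with known retrieval scores lower.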